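A mass spectrometrist would naturally assume that the metabolite carrying a drug's effect builds up in treated cells. But it can decline there, possibly because the cells secrete it into a volume of medium too large for easy detection. Finding little in one place tells you little about output until you know about losses.

Now let us go to the greenhouse.

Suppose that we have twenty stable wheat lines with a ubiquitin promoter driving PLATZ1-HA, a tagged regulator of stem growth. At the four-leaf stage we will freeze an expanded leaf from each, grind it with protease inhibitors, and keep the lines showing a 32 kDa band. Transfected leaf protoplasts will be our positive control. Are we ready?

We too would be trusting one site, where quick disposal could conceal vigorous synthesis. Our leaf is the analyst's cell pellet, our protein is the metabolite, and we risk rejecting every useful line. But our loss is probably proteasomal destruction, so there is no medium to search, and inhibitors in the mortar cannot undo it. Even the control may mislead, since transfected cells can give strong bands, probably through sheer plasmid dose.

PLATZ1-HA can be invisible in leaves yet accumulate where its own gene is most active. So sow spare transgene-positive siblings, peel away their leaves, and collect the apex with its nodes. Pilot that against leaf and nontransgenic samples before screening all twenty. Follow up transcript-positive blanks by giving living leaf protoplasts 50 µM MG132 or DMSO for two and four hours, and looking for a band that needs the proteasome blocked.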